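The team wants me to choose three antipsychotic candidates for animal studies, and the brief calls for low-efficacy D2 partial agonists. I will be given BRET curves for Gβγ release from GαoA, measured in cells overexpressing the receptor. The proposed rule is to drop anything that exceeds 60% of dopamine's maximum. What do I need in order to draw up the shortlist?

Hold the cutoff until aripiprazole has been run against dopamine, up to about 10 µM. That is my first request, since this assay behaves differently in different labs. Even very weak agonists can reach full height at GαoA, presumably through amplification by efficient coupling, and our rule could discard exactly the compounds we want.

I'll also request arrestin recruitment curves with added GRK2 at the same read time, as these separate weak agonists from strong ones. If aripiprazole equals dopamine at GαoA, I'll scrap the cutoff and choose three GαoA-active candidates with low arrestin maxima.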